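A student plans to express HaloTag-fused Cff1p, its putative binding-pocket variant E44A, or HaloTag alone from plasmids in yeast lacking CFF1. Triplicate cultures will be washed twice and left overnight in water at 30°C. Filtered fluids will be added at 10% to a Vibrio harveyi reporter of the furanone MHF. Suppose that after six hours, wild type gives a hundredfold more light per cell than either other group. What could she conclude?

The comparison asks whether Cff1p restores release of reporter-active material to yeast lacking the gene, and whether that requires glutamate 44. The handling steps are shared. Washing removes medium components that might stimulate or inhibit the reporter. Overnight incubation in water starves the cells and removes plasmid selection, but allows too little division for much plasmid loss. Filtration removes yeast and might adsorb some solute, although little loss is expected for a small, polar furanone. Adding 10% fluid slightly dilutes the reporter medium. None of these should favour one construct a hundredfold, and expressing light per cell accounts for modest growth differences.

The tag could contribute activity or obstruct the protein. However, HaloTag alone gives the low signal and the wild-type fusion works, so neither possibility explains the pattern.

A more specific concern is that E44A destabilises Cff1p, particularly during starvation, leaving too little protein to make the signal. Unless the reporter response is very steep, reaching the tag-only level would require loss of most of the functional protein, and a twofold reduction would not suffice. Replacing one putative pocket glutamate with alanine commonly leaves a protein folded while disrupting binding or chemistry, so near-total loss is the less likely explanation. A fluorescent HaloTag ligand and a gel of the water-incubated cells would readily confirm the abundance of full-length fusion.

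She could conclude that Cff1p restores production of extracellular MHF-like activity and that E44A reduces this to about the level seen without Cff1p. The likeliest reading is that glutamate 44 is important for function, consistent with the proposed binding pocket. The result does not by itself establish a direct catalytic role or identify the reaction, and a hundredfold difference in light need not mean a hundredfold difference in MHF.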